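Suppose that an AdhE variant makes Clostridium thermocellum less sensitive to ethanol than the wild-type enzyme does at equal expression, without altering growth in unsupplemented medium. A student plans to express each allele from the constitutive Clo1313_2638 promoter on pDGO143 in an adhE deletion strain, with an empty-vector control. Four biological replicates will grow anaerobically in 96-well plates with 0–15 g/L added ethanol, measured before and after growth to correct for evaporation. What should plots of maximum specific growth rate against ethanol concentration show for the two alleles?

If this comparison gave a misleading answer despite sound controls, the likeliest hidden step would be expression. A constitutive plasmid may supply a different amount of AdhE from the native locus, shifting ethanol sensitivity. However, both alleles share the promoter, vector and host, so that shift applies to both. Erasing the difference would require expression so extreme that the allele no longer mattered, or substantially unequal protein levels. Nothing given suggests either, and the variant's advantage at equal expression is already assumed.

Ethanol loss from hot plates could also flatten the curves. It would have to remove most of the challenge or differ systematically between strains, and the before-and-after measurements would reveal that.

The plots should therefore begin at about the same maximum specific growth rate without added ethanol, then separate as ethanol rises. The wild-type allele should give the steeper decline, with the variant retaining faster growth at inhibitory concentrations up to 15 g/L. The size of the gap cannot be predicted from the information given. The empty-vector strain may start lower yet be relatively insensitive, because it lacks AdhE altogether, and that would not undermine the comparison between alleles.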